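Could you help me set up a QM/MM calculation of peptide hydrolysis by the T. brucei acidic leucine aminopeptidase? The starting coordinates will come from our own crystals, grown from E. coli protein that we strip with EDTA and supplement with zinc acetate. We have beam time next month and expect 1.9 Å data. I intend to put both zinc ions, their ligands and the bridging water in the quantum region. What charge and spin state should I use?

The spin state depends on the element, so use your beam time to establish that first. Despite EDTA and added zinc, this enzyme can crystallize with what is most likely manganese in both positions. Zinc(II) is closed-shell, whereas high-spin manganese(II) has five unpaired electrons, so you could end up simulating the wrong chemistry.

Take X-ray fluorescence spectra of a crystal and a loop of mother liquor with a 0.98 Å beam. Look for zinc at 8.64 keV and manganese at 5.90 keV. Zinc above background, with no other transition metal, justifies zinc at sites with strong anomalous peaks and sensible coordination.

For any other outcome, measure that crystal at 0.98 and 1.305 Å, keeping Friedel mates apart. Calculate both anomalous difference maps with refined phases and one resolution limit. At the longer wavelength, zinc retains around a fifth of its peak, while manganese rises by around half. Iron, cobalt, nickel and copper rise too, so let the spectrum name the element.

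This will not tell you which cofactor the parasite uses. Set the charge and spin for the ions you identify, and describe any other metal as a modeled substitution.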